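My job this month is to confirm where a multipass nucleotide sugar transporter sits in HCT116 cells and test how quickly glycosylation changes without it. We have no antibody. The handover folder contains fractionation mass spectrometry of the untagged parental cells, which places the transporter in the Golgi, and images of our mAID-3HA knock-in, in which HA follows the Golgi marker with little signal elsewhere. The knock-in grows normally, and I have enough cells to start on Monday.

I'll go straight to the auxin time course in the existing line, blotting for HA to learn when the transporter is gone.

A Golgi signal from a degron fusion would worry me if it were my only evidence of location. The cassette can detain a multipass protein on its way elsewhere without affecting growth, and then it takes a separate small-epitope knock-in to assign the organelle. Here, though, the mass spectrometry found the protein in the Golgi of cells that had never been tagged. The degron cannot have caused that, and the fusion matches it. One line is enough, and I'll report the Golgi location using both sets of data.

Once I know the degradation time, I'll sample lectin staining from that point onward, allowing for turnover of existing glycoproteins. Untreated knock-in cells and auxin-treated parental cells will run alongside, with untreated parents as the baseline. If glycosylation changes, I'll do the usual rescue with a degron-free copy and confirm by knockdown. I can plate cells on Monday.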